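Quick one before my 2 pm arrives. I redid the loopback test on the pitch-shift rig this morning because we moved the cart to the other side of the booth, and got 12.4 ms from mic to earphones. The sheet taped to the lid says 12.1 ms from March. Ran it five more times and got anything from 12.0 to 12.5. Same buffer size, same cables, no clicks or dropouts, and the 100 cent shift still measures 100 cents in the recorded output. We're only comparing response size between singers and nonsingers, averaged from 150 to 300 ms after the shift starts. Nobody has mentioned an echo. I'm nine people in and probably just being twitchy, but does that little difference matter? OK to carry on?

Yes, carry on. A 0.3 ms difference is inside the 0.5 ms spread of your own repeats, and the March value sits within that range, so there's no sign that anything has changed. Even a real change of that size would be far too small to hear or to affect a response averaged from 150 to 300 ms. With the shift still at 100 cents and clean audio, your first nine participants are fine to pool with the rest.

Add today's date, the 12.0 to 12.5 ms range and "cart moved" to the sheet on the lid, so the next person knows what normal scatter looks like. I'd only look again if the delay jumped by several milliseconds and stayed there, or you started hearing clicks.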